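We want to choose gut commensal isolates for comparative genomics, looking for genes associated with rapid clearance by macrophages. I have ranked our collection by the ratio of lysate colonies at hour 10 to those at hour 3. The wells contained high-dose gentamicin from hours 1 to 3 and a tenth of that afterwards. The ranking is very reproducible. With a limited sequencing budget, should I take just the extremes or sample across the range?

Best answer: Verify the ranking before choosing either, because it may partly be a ranking of gentamicin sensitivity. During those last seven hours, macrophages were taking in drug along with fluid. Even a weak dose can reduce the intracellular numbers of susceptible isolates, and it would do so reproducibly. Your genomics could then find antibiotic susceptibility genes and credit them with immune clearance.

Run killing curves in your culture medium and select the lowest concentration that eliminates every isolate within two hours. Repeat the infections with that short treatment, wash three times, and collect the baseline. Leave the remaining wells in medium containing no antibiotic until hour 10, then wash, lyse, and rank by final count over baseline count.

Gut isolates can grow quickly, and a 30-minute doubling time permits roughly 16,000-fold expansion in seven hours. Therefore, plate supernatants after the washes, during incubation, and before lysis. If they hold more than a small share of each well's bacteria, refresh the medium periodically or shorten the assay for all isolates.

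There is no validated way to adjust your old ratios for sensitivity. Choose your extremes from the new ranking.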